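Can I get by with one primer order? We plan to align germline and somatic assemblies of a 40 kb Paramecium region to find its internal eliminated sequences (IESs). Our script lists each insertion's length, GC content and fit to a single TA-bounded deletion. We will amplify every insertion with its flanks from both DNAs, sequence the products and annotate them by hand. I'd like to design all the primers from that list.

Best answer: The column to think about is the pass-or-fail test against a typical element. When such a test controls which candidates get examined, unusual real ones disappear, and recovering them means another round of work.

With IESs, this happens when two elements lie only a few retained bases apart. They align as one insertion, and cutting between the outermost TAs fails to restore the somatic sequence. A pipeline that discards failures loses both, unless someone retests the rejects as pairs.

But that loss requires something to be discarded, and your test only labels rows. A merged pair would get primers like any other insertion, and its spacer would be there in the sequences you annotate. Design primers for the whole list and place one order.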